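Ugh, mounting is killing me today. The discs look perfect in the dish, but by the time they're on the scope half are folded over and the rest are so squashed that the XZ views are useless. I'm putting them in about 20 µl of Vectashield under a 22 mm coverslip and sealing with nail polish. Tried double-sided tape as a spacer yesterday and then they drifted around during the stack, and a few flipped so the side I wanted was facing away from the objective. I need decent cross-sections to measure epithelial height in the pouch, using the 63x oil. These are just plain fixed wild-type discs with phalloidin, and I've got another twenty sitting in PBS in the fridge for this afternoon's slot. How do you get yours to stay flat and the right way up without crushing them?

Use a thinner spacer and less mountant. Without a spacer the coverslip crushes the discs, but double-sided tape, often 80 to 100 µm thick, leaves them room to float and flip. Aim for about 50 µm, using thin tape or small nail polish feet, dried beforehand.

The folding most likely happens during transfer or when the coverslip lands. Let the discs equilibrate in Vectashield for 15 to 30 minutes, trim off attached tissue, and arrange them with a needle in a barely wet film.

For this afternoon, I'd stick them to the coverslip itself. Coat a No. 1.5 with 0.1% poly-L-lysine for ten minutes, rinse and dry. Position the discs in a drop of detergent-free PBS, peripodial side against the glass, before they meet any Vectashield, as they stick poorly afterwards. Wick off the PBS, add about 10 to 15 µl of Vectashield, allow that same soak, and gently lower the slide with its spacers on top. Tack the corners, then seal. Stuck discs stay close to the objective, and even your existing tape will do.

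Try three or four first. In XZ, the pouch should keep its gentle dome and the hinge folds should look rounded. If they're flattened, raise the spacer. If orientation is still unreliable, mount between two coverslips so you can image either side.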